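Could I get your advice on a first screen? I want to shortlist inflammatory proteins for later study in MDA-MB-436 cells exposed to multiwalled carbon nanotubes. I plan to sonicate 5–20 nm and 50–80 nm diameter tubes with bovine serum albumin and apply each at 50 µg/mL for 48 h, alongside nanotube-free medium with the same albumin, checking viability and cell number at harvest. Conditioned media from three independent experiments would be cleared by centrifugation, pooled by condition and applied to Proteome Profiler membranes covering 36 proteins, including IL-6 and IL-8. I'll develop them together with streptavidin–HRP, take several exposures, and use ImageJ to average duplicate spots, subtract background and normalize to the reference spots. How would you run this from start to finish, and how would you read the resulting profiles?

Each spot captures one protein, and its brightness tracks concentration until it saturates. Pooling averages your three experiments, while duplicate spots reflect only variation within a membrane. Could noise then mimic an IL-6 or IL-8 change? It could produce a small one, but twofold shifts in clear spots are less likely, and a false lead costs only a follow-up assay. For a shortlist, your design is fine.

I'd seed equally, sonicate the albumin control too, and expose for 48 hours. Record viability and cell number, clear the media, and freeze individual aliquots before pooling equal volumes. Block the membranes, incubate overnight with sample and detection antibodies, wash, add streptavidin–HRP and image together. Compare each protein at one unsaturated exposure, probably a short one for IL-6 and IL-8.

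After your ImageJ normalization, calculate ratios to control and read them alongside cell number and viability. Shortlist proteins clearly above background that shift roughly twofold or more, noting whether one or both diameters do it, then confirm them by ELISA on the individual aliquots.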